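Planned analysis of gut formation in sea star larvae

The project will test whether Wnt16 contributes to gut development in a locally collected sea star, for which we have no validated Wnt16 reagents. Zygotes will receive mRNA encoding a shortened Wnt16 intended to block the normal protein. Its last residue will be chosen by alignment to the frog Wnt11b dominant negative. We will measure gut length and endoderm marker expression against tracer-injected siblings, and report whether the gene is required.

Before testing the requirement, we will compare two truncations: the aligned one and one ending 12 residues earlier. In Xenopus embryos given mRNA, that small shift turns a weak human WNT11 inhibitor into an effective one, yet makes frog Wnt11b worse. The better endpoint for sea star Wnt16 is unsettled, so normal guts from a single construct might only reflect a poor reagent.

Both truncations will end in native sequence and be injected at equal doses, alongside full-length Wnt16 and tracer alone. We will record whether the marker domain expands, shrinks or disappears, and accept it as a readout only if it distinguishes inhibition from the effect of extra Wnt16. A short gut shared with the full-length group will not count.

Selection will rest on function. We will retain the aligned construct if it inhibits clearly and is no worse. If the shorter is better, we will use it and attempt rescue with graded full-length doses, since excess can itself cause defects. If neither performs, we will check abundance by western blot and proceed to a higher dose or a knockdown.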